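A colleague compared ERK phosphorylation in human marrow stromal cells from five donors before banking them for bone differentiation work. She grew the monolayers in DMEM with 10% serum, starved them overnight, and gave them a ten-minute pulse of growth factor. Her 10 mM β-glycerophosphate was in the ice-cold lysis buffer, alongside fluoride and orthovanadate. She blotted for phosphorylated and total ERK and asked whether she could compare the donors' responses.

Her comparison can go ahead as planned. β-Glycerophosphate causes trouble when living cells spend days in it as their phosphate source for mineralization. Alkaline phosphatase then releases phosphate at a rate that changes with donor and culture age, each feed resets the level, and the phosphate itself alters osteoblast markers. In that setting, about 3 mM sodium phosphate at pH 7.4 gives steadier exposure, although laboratories report mixed results and anyone switching should assay their spent medium.

Here the compound was in the lysis buffer. It reached the cells only as they were broken open in the cold, and it served as a phosphatase inhibitor. Every donor's living cells received the same medium, with no added precursor to hydrolyze. There is also no mineral whose composition needs checking.

She should keep the buffer, confirm that the bands lie within the linear detection range, and divide phosphorylated ERK by total ERK for each sample. She can then compare each donor's stimulated and unstimulated values across independent repeats in the ordinary way.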